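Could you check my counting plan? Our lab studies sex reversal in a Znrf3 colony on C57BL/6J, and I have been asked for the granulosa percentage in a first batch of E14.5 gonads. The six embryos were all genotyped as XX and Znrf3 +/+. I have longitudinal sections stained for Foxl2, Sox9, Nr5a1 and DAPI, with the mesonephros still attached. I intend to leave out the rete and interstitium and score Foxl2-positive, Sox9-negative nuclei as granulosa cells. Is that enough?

Yes, your plan suits these gonads. That scoring rule becomes misleading in sex-reversing XY gonads, such as those of Znrf3 mutants. There, supporting-like cells, a Pax8-expressing population normally found near the rete, increase greatly, take on ovarian expression including Foxl2, and appear to extend into the poles. They can then pass as granulosa cells even with the rete excluded.

Your embryos are XX with two normal Znrf3 alleles, so these are ordinary ovaries. Their supporting-like cells should be a small population concentrated in the region you already mean to leave out. Go ahead with the slides you have.

1. Choose sections at regular intervals through each ovary, far enough apart that no nucleus is counted twice.
2. Set thresholds from negative-control background, and keep the imaging settings the same across embryos.
3. Outline the gonad, omitting the mesonephros and rete by the same anatomical rule each time.
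4. Sample both poles and the centre. Count gonadal somatic nuclei using Nr5a1 and DAPI as guides, and leave out germ cells.
5. Score Foxl2-positive, Sox9-negative nuclei outside the interstitium as granulosa cells. Keep interstitial cells in the somatic total.
6. Calculate 100 × granulosa cells / gonadal somatic cells, pooling the sections from each embryo.
7. Report the six values with their mean and spread, since the embryo is your unit of replication.

State the stage, strain and marker definition alongside the result, because the count covers cells that have switched on Foxl2 by E14.5. This batch needs no extra staining or sequencing.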